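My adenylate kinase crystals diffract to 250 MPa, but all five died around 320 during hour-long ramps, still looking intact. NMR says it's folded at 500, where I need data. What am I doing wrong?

You may need an overnight pause well below 320 MPa. Five failures at one pressure suggest a transition in the crystal. NMR shows that the fold survives in solution, but adenylate kinase has mobile domains, and a steady ramp may leave mixed conformers that destroy lattice order without visible damage. A long hold may let the molecules switch together, though it may not work for your crystals.

Hold a fresh crystal near 200 MPa for 12 to 16 hours, even if its spots weaken. Recheck the pressure, then climb to 500, trying 50 MPa every 5 to 10 minutes. Sharp spots and a break in cell volume against pressure suggest that you have crossed.

Check the anvil gap too, since similar gaskets could pinch crystals at similar pressures. If it approaches the crystal thickness, use a deeper chamber. If a crystal fails, return to 200 MPa and shoot a fresh region. Recovery supports a reversible transition, although no recovery is inconclusive.

If a longer hold or different holding pressure also fails, I would try these in order:

- Co-crystallize with Ap5A, if the closed state answers your question, because it restrains the domains.
- Test other crystal forms, favouring low solvent content, since different contacts have different limits.
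- Raise the precipitant by 5 to 10 percentage points if it is PEG or MPD, since pressure can increase solubility.
- Cross-link lightly, starting near 0.05% glutaraldehyde for a few minutes in amine-free buffer. Compare with an untreated structure at 250 MPa, as this may suppress the motion you want.

Screen these with stills every 20 MPa from 280 upward. If nothing survives, collect a series to about 300 MPa and use NMR restraints for the 500 MPa state.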